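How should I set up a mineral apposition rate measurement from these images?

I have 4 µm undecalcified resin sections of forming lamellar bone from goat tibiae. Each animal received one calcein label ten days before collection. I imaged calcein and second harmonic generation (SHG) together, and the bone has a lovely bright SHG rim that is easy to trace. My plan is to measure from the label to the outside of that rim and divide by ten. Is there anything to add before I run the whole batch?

Measure to the edge of a mineral map made from the very same section. Your bright rim is probably deep osteoid, which has yet to mineralize. It can outshine mature bone despite having far fewer fibrils, apparently because its collagen molecules are already ordered while mineral may dim the bone's signal.

The band varies, but is roughly 8 µm wide. Including it would add about 0.8 µm/day to your rate.

After saving your optical images, collect a backscattered electron image or a calcium map. A consecutive section differs too much for such a narrow feature. Register the images on osteocyte lacunae, because osteoid can be invisible in backscatter and matching the outer edges would hide the gap. Mineral rises over roughly 10 µm, so choose one criterion for the front, such as half the mature calcium level, and keep it throughout. Then divide the perpendicular distance from label to front by ten days.

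Evidence for this brightness pattern is limited, and some surfaces lack the band, so check each overlay instead of subtracting a fixed width.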